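When two routes reach one outcome, the outcome alone cannot identify the route.

Worms can still learn an odour with one neuron type silenced, although silencing it along with others nearly abolishes learning. Those others probably compensate, making a contributing cell appear to be unnecessary.

Likewise, bacteria engineered to insert phosphoserine at a stop codon can, when they lack a termination factor, substitute ordinary amino acids. Full-length protein accumulates either way, so yield overstates successful insertion.

**Exercise**

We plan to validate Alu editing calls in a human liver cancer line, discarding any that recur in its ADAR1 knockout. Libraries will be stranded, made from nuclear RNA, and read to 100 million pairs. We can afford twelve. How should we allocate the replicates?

**Solution**

This design also removes one contributor and reads only the end product, which a substitute could keep supplying. ADAR2 is the counterpart of the spare neurons or ordinary amino acids. Six replicates per genotype could simply discard its real edits more consistently.

ADAR1 knockouts can retain nearly half their clustered Alu editing through ADAR2, chiefly in introns. Findings differ among laboratories, so budget to measure it. Allocate four libraries each to wild type, the single knockout and an ADAR1/ADAR2 double knockout. Accept clusters reduced by at least 85% in the double, and reject unchanged ones. Use the single only for the ADAR1-dependent share, dividing its drop in editing by the double's drop.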